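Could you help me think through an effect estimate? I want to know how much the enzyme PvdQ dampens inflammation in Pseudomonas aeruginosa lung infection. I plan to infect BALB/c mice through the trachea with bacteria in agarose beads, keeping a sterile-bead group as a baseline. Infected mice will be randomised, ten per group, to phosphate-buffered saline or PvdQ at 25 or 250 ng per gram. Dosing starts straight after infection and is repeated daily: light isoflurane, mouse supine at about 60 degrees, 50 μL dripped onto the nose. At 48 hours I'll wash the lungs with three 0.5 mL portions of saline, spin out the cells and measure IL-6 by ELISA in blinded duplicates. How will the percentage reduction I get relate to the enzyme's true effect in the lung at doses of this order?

The first consideration is whether enzyme placed on the nose reaches the infection. Small drops given to an awake mouse largely stay in the nose or are swallowed. However, 50 μL given under isoflurane to an inclined mouse is a standard way to dose the lower airways, and a rough expectation is that half or so arrives. Delivery would have to fall severalfold below that to make the test unfair. A twofold loss is modest beside the tenfold dose spacing, and uneven distribution between lobes should mainly add scatter.

Lavage also recovers only part of the IL-6 and dilutes it. With identical washes and similar recovered volumes, that factor cancels in a ratio between groups. Any irritation from anaesthesia and instilled fluid is shared by the saline controls.

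The beads themselves cause some inflammation that PvdQ would not be expected to remove. For example, IL-6 values of 100 with saline, 60 with enzyme and 10 with sterile beads give a 40% reduction overall, but a 44% reduction in the infection-driven part. The planned baseline allows this correction, ideally with those mice also receiving saline doses.

The measured percentage should therefore be a fair estimate, within sampling error, of PvdQ's effect on airway IL-6 at 48 hours at doses of this order, with no large systematic underestimate from the nasal route. It is best calculated as the saline mean minus the treated mean, divided by the saline mean minus the sterile-bead mean, and reported against the administered dose.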